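A microscopist detecting RNA in tissue would naturally assume that alkaline peroxide, used to bleach background glow, would ruin bound probes. Yet probes with their amplifiers assembled survive well enough to give countable spots. Bleaching earlier to spare them actually impairs staining, probably because alkali damages the RNA.

An immunologist might likewise expect antibodies against a sugar-bearing lipid to find nothing on a protein blot. Those against 9-O-acetyl-GD3 find many bands in certain leukaemia extracts, probably because similar sugars ride through the procedure on proteins. Both expectations overlook a small feature attached to something that stays.

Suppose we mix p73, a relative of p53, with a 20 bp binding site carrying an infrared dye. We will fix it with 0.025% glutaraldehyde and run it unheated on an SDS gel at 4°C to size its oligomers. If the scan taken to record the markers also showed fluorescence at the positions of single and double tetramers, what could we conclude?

The signal would lie downstream of a step expected to remove it. Since tethered or enclosed material often withstands such steps, that expectation is poor grounds for calling it an artefact. Here SDS stands where the bleach and blotting stood, and fixed protein is the possible support. Dismissing the fluorescence could discard direct evidence of which oligomers hold DNA.

With mildly fixed p53, short duplexes do accompany the tetramer and its multiples through cold SDS gels, despite glutaraldehyde's poor reactivity with duplex DNA. One gel thus reports both size and DNA carriage. The mechanism is unknown, and for p73 this remains a suspicion.

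Run fixed, unfixed and probe-only lanes, plus protein alone. Scan, stain for protein and overlay. Retention should put dye on the oligomers only in the fixed mixture. If it does, conclude that those assemblies carry DNA, without inferring affinity from their brightness. To claim sequence specificity, add a nonspecific competitor bearing a second dye, and look for preference for the true site, especially in the higher band.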